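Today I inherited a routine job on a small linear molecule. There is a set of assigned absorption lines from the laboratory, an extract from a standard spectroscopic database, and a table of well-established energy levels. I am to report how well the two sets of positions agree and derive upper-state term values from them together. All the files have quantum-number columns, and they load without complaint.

Both tasks depend on knowing which upper level each line reaches. The database gives me that through a branch letter, which could be wrong on many records without disturbing their positions, intensities or lower states. One step in J is worth about 2BJ, where B is the rotational constant. A direct join would show that as a position error, and grouping would mix neighbouring levels. Medians will not save a group dominated by intruders.

So I should recognise lines without that letter. I will locate the list the database drew on and match by lower-state assignment, wavenumber and intensity, tightening and loosening the tolerances to check that partners stay the same. Then I can tally agreeing, differently labelled and unmatched records. Little is known about how widespread such errors are, and a negligible rate would let me use the labels as supplied.

Otherwise, I will test E″ + ν against the established levels at J″ − 1, J″ and J″ + 1, check my parser, and store the corrected branch and parity in new columns. Joining and grouping come last, with no wavenumber cutoff.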